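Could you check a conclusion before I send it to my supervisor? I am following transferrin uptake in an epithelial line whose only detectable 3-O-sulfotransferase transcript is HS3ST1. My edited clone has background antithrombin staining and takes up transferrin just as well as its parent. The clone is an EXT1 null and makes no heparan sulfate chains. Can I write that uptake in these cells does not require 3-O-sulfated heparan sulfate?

Most people would compare uptake in the two lines and conclude that the modification is unnecessary, and here that is right. That reasoning fails when a single 3-O-sulfotransferase is deleted, because the remaining chains may carry 3-O-sulfated motifs that neither antithrombin staining nor qPCR reveals. Your EXT1-null clone has no heparan sulfate chains to carry such motifs. Plot the uptake replicates for parent and clone, include your validation of the knockout, and send the sentence as written. You do not need to search for residual 3-O-sulfation.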